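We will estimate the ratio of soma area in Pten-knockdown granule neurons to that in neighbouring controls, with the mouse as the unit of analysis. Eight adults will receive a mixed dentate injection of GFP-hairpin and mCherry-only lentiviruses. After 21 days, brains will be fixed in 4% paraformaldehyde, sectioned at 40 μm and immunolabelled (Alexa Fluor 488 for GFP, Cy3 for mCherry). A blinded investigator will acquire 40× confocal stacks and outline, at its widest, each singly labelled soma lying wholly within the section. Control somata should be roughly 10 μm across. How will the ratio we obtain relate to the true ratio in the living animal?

Requiring each soma to lie wholly within the section selects against large cells, because they are more likely to meet a cut surface. Since Pten knockdown is expected to enlarge neurons, this rule could pull the ratio towards one.

The geometry shows how much. In a 40-μm section, the centre of a 10-μm soma can lie anywhere within a 30-μm depth and still qualify. For an enlarged soma of, say, 13 μm, that depth is 27 μm, so about a tenth fewer will be eligible. However, collecting fewer cells from one population does not itself alter that population's mean area. Bias arises only from favouring the smaller cells within each population. If diameters have a standard deviation of roughly 15% of the mean, each mean area will be underestimated by roughly 2%. Both errors run in the same direction, leaving around 1% or less in the ratio. That is negligible beside an enlargement of tens of percent, and probably smaller than the variation among mice. The rule would become important only if the largest somata approached the thickness of the section.

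Fixation and mounting will change absolute dimensions, but the two populations lie side by side and undergo the same processing, so proportional shrinkage cancels. Flattening of the section occurs mainly in depth, whereas we measure area in the imaging plane. Both labels fill the cell body, and outlining an intact soma at its widest avoids mistaking a glancing profile for a small cell.

We will therefore calculate the knockdown-to-control ratio of mean areas for each mouse, and report the geometric mean of the eight ratios with its 95% confidence interval. Absolute areas will be described as fixed-tissue measurements, but the ratio should closely approximate that in the living animal, with no correction needed.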